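A protein missing part of one end can give a healthy band on a blot yet do nothing. Remove that entire end region and some activity may return. The fragment left by the smaller cut possibly misfolds or inhibits the rest.

Beta-spectrin offers a related surprise in yeast binding tests. With its first domain removed, it barely binds one of its partners, but losing the next helix too gives strong binding, probably by exposing the site. In each case, the smaller deletion understates what the remainder can do.

**Exercise**

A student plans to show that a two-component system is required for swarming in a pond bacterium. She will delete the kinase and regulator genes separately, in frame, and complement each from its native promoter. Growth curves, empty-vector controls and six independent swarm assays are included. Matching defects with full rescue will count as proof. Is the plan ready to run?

**Solution**

Each mutant is a partial deletion of the thing being tested, so its failure could reflect either the part lost or interference from the part kept. The lone kinase or regulator corresponds to the protein stump or the masking helix, and might make swarming seem dependent on a dispensable system. Unlike those remnants, it is a separate gene product, so adjusting either deletion's endpoints within its gene won't help. Misdirected phosphorylation is a possible cause, on thin evidence.

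The plan needs a double deletion, which can be normal despite matching defects in the singles. Rescue fits both explanations, since it repairs the partnership too. She should assay all strains together and complement the double with both genes. A rescued defect establishes the requirement. A confidence interval excluding any meaningful defect in the double shows that the system is dispensable under her conditions.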